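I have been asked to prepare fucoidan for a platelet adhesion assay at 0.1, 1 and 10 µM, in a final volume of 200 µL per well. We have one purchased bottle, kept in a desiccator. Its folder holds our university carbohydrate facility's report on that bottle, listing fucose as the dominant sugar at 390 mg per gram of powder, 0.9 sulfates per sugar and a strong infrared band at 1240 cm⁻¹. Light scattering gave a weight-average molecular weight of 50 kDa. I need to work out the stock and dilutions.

Before converting mass to moles, I need to know that the molecular weight belongs to the substance I mean to dose. That becomes a problem when a label and a size measurement are the only evidence. A powder sold as fucoidan can contain none that is detectable and still return a believable molecular weight.

Here, the facility analyzed the very bottle I will use. Fucose is a major component by mass, there is plenty of sulfate, and the infrared band agrees. Identity is settled, so I will go ahead with the ordinary calculation without repeating any tests.

First, I will convert the units. At 50,000 g/mol, 1 µM is 50 µg/mL. My three doses are therefore 5, 50 and 500 µg/mL.

Second, I will make a stock at ten times the top dose. Dissolving 10.0 mg in assay buffer to a final volume of 2.00 mL gives 5 mg/mL, or 100 µM. I will mix gently until everything has dissolved.

Third, I will add 100 µL of stock to 900 µL of buffer to make 10 µM, then dilute that solution in the same way to make 1 µM.

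Fourth, each well will receive 20 µL of the appropriate solution and 180 µL of platelet suspension. Control wells will receive 20 µL of buffer instead, so that volumes and platelet numbers match.

Finally, I will record the lot number, cite the facility's report and list mass concentrations beside the molarities. The molarities are nominal, because the chains vary in length and I have used a weight average.

The composition does not tell me whether this fucoidan will affect adhesion. That is what the assay is for, and I can make the stock today.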